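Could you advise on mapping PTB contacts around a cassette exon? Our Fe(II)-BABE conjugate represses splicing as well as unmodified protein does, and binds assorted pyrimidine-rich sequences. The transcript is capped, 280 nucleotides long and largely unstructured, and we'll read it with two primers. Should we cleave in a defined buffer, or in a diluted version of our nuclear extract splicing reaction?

The usual fear is that the tether disables the protein, but normal repression answers that. I'm more interested in your pairing of a permissive binder with so much open sequence. With no rivals present, such a protein settles on second-rate sites as well as its proper ones. Each stray PTB molecule would bring its iron along, raising the background until real contacts near the exon might be missed.

I'd favour the extract. It does scavenge radicals, but when dilute it can still give the clearer map, probably because other proteins keep the conjugate off those lesser sites. Support is only qualitative, so include buffer lanes the first time.

Start with 9% extract, 1 mM ATP, 20 mM creatine phosphate and 0.1 µM RNA. Use roughly tenfold excess conjugate, trying 0.9 and 1.2 µM. Give each condition its own mock-conjugated cysteine-free control, and keep the one whose cuts stand highest above that control on repetition.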